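An immunologist might reasonably assume that an antibody unable to cut infection by half does nothing to that strain of HIV. Yet some antibodies reliably block a smaller share and then plateau. The halfway rule files all those strains as resistant, making the antibody's reach look narrower than it is.

Biophysicists who watch molecular motors spin tiny beads have a rule too: accept clear rings. Many real rotors produce only smudges, and the ring-makers can be unrepresentatively slow. Both rules describe the best-known kind of success so closely that other kinds never get examined.

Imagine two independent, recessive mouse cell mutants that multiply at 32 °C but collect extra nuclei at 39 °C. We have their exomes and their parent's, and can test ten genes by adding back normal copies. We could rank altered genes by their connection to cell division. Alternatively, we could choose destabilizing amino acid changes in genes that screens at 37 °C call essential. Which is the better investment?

The second scheme is a portrait of the best-known success, an indispensable protein that heat disables. A missing protein fails that description as surely as a partial blocker or a smudged orbit fails the others. Yet heat can also create a need: some mouse cells can divide without the protein DIAPH3 at 32 °C, and even at 37 °C, but need it at 39 °C. The scheme would discard such a gene's truncations and demote its substitutions. How often this matters is unknown.

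Rank by function, then. Stain DNA, tubulin and actin after a day at each temperature to see which stage fails. Keep new variants with no normal copy remaining, including stops, frameshifts and splice defects, and never count dispensability at 37 °C against them. Promote genes hit in both lines, and give the ten places to good matches from both mechanisms.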